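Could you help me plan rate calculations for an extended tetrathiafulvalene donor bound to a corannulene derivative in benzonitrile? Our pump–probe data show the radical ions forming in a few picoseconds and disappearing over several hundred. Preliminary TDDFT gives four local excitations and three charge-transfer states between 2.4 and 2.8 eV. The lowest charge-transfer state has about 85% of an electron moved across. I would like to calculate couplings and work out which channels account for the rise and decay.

Use multistate fragment charge difference for every coupling, and above all include the ground state in that treatment.

Its distance offers no protection. The two-state expression is |V| = |ΔE Δq₁₂|/√[(Δq₁₁ − Δq₂₂)² + 4Δq₁₂²], where Δq is the donor-minus-acceptor charge matrix. Your crowded states can mix and contaminate Δq₁₂. With a 2.5 eV gap and a denominator of 1.7, a stray 0.04 e would produce about 60 meV, when the real coupling might be a few meV. Recombination couplings can end up 30- to 100-fold high, and rates go as V². Separation couplings generally shift up or down by threefold or less. Your 85% purity cannot tell you whether that state is safe.

1. Compute the excited states with an optimally tuned range-separated functional.
2. Construct the complete Δq matrix for the ground state and all seven excitations, including the bright ones.
3. Diagonalize it. Assign eigenvectors with eigenvalues near 0 to the neutral block and those near ±2 to charge-transfer blocks.
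4. Express the adiabatic Hamiltonian in this basis and rediagonalize inside each block. The elements connecting blocks are your couplings.
5. Bring in higher states until the values are stable, paying closest attention to recombination.
6. Calculate driving forces at relaxed geometries with state-specific solvation. Linear-response solvation can leave charge-transfer energies too high by something like half an electronvolt.
7. Evaluate Marcus–Levich–Jortner rates for all channels and combine them with internal conversion in a kinetic model. This presumes weak coupling and localized states.

Results from different labs are mixed, so check the effect in your complex and never apply those ratios as correction factors. Calculate pairwise values too, and compare both models with your rise and decay. Agreement is only indirect support, because inverted-region rates are very sensitive to driving force and reorganization energy.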